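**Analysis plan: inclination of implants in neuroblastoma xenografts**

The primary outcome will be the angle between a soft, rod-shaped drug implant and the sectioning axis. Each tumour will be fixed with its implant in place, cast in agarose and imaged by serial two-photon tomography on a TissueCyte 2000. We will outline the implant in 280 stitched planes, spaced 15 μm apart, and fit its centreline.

The centreline will be fitted only after plane positions are verified. On this instrument, agarose-embedded tumour stacks wander sideways by up to a few hundred microns from end to end, while adjacent planes match within roughly 20 μm. Tissue-based alignment cannot distinguish that from a slanted implant.

Every block will therefore contain fluorescent agarose spheres about 90 μm wide, a few hundred per plane. A sphere's slices share one lateral centre, so centre movement measures plane displacement. We will match beads across consecutive sections, reserve some, and fit all plane offsets together by uncertainty-weighted least squares. We will plot x and y offsets against depth, subtract those common to all sides, and verify that reserved beads no longer lean.

*A co-investigator asks: "If those beads come out straight, is the angle safe? And what if they don't?"*

Straight beads cannot exclude a bias affecting them all, or tumour movement inside the agarose. If they still lean, or regions disagree, we will look for rotation, deformation or stitching errors and withhold that angle. We will scan each intact block independently before cutting and report only tilts that the scan supports.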